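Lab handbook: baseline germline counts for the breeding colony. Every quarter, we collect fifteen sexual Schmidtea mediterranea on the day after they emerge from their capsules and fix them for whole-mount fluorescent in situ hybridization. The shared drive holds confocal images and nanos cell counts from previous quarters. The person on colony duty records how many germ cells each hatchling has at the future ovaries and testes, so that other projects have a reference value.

1. Stain nanos and piwi-1 in separate colors, with DAPI. This step matters most, because roughly three in five nanos-positive cells near the future ovaries lack piwi-1 and are probably somatic. Used alone, piwi-1 would include neoblasts.
2. Image the anteroventral and dorsolateral regions separately, omitting the eyes, because only the anteroventral (female) count is inflated.
3. Verify piwi-1 in nearly all dorsolateral nanos-positive cells and in neoblasts at your scoring depth. Faint staining would make you reject true germ cells.
4. Read each channel independently in single sections, since projections superimpose neighbors. Record nuclei surrounded by both signals as germ cells, per animal, and log nanos-only cells separately.
5. Use klf4l only to describe subsets, because requiring it loses almost half of the female germ cells.
6. Multiply archived counts by each region's double-positive fraction in age-matched animals, so that quarters are comparable. Until you have measured this, use 0.4 for female and 1.0 for male counts, marked as estimates. These factors have limited support and suit only one-day-old sexual hatchlings.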